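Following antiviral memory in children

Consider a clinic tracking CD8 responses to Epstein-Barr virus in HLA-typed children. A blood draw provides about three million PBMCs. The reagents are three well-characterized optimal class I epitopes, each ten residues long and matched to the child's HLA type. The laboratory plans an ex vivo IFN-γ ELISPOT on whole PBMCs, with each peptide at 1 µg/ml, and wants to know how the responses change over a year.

Whether cells need separating depends on the peptides. Overlapping 18-mers can stimulate both CD4 and CD8 cells, so spots from whole PBMCs cannot be assigned to either. With such peptides and little blood, one separates with anti-CD8 beads and plates both fractions. The bound CD8 cells receive 3.3 µg/ml per peptide, and the unbound cells receive a tenth of that for the CD4 assay.

This clinic, however, uses optimal class I 10-mers. Their responses can reasonably be assigned to CD8 cells without separation. They also fit class I molecules without trimming and generally stay active at doses too low for 18-mers. The planned assay is therefore appropriate.

Plate 250,000 whole PBMCs per well, testing each peptide at 1 µg/ml in duplicate. Add duplicate wells for matched DMSO and for a mitogen control, making ten wells and 2.5 million cells. Incubate for 24 hours, develop the plate, and subtract the mean background. Multiply by four to obtain spots per million PBMCs, and keep cell handling and peptide concentration constant between visits.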